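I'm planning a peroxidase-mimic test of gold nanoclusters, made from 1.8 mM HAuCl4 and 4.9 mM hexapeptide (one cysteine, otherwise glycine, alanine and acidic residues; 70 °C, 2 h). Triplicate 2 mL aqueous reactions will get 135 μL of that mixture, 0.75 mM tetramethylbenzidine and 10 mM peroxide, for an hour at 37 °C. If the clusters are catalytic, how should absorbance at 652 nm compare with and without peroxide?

Let's start with what reaches the tube. Diluting 135 μL into 2 mL gives us about 0.12 mM gold and 0.33 mM peptide. The synthesis also carries over acid, so we should be at roughly pH 3 to 4, which suits formation of the blue TMB radical complex.

Could the peptide make that colour itself? It would have to activate peroxide at a rate comparable to the gold, but it has no haem, histidine or other plausible catalytic centre. Its carboxylates form negligible peracid under these conditions, and cysteine tends to consume peroxide and bleach oxidised TMB. We should expect little colour from it.

Could that bleaching hide our signal instead? Free thiol at 0.33 mM could, but we began with only 2.7 thiols per gold, and reducing Au(III) and binding the resulting Au(I) takes about three. Little should remain, so a short lag is more plausible than an hour of suppression. The same arithmetic answers the worry that leftover Au(III) would oxidise TMB without peroxide: reduction to Au(I) needs only two thiols per gold, and we have more than that.

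So if the clusters are catalytic, we should see clearly higher absorbance at 652 nm with peroxide, with blue colour developing over the hour. Without peroxide, the mixture should stay nearly colourless, with at most slight oxidation by dissolved oxygen. A TMB-plus-peroxide blank at matched pH will give us the small uncatalysed contribution to subtract.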